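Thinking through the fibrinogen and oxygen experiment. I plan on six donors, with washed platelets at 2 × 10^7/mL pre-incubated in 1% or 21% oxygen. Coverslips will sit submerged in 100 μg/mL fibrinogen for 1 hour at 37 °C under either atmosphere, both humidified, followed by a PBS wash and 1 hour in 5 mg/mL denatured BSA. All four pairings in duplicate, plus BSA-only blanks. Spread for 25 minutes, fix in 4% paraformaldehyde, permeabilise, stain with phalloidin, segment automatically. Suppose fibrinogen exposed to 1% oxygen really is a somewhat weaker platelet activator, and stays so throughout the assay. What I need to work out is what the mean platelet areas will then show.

Your readout depends on how a weaker signal from the surface translates into area. Platelets settle, engage fibrinogen through αIIbβ3, and extend filopodia and then lamellipodia. Weaker outside-in signalling should delay that sequence, leaving more cells small or spiky at fixation.

The main risk is a ceiling. A 100 μg/mL coat is essentially saturating, and platelets that have finished spreading reach similar areas however quickly they got there. To erase the difference, though, most cells on both surfaces would need to be near their maximum. Washed platelets without added agonist spread fairly slowly and incompletely on dense fibrinogen, typically over roughly 45–60 minutes. At 25 minutes, with cells still arriving, many should be partway through. A fully coated surface therefore need not mean a maximal response, although abundant ligand may soften the contrast.

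I also considered selection, since you measure only platelets that stay attached. If the weaker surface loses its least responsive cells, the remaining mean will be pushed upwards. Cancelling the effect would require a substantial, selective loss of small cells, which is unlikely with a modest change in a dense coat, because attachment demands less signalling than full spreading does. Counts per field from the same images will show whether this is happening, and your BSA blanks will show background attachment.

On your assumption, I would expect modestly smaller mean areas on fibrinogen exposed to 1% oxygen than on fibrinogen exposed to 21%, for both platelet pre-incubations. Compare the coatings within each donor and platelet oxygen condition, since hypoxia may affect the platelets separately and the two gaps need not be equal. The reduction will probably come mainly from a smaller proportion of fully spread platelets, with little change in the size of the largest cells.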